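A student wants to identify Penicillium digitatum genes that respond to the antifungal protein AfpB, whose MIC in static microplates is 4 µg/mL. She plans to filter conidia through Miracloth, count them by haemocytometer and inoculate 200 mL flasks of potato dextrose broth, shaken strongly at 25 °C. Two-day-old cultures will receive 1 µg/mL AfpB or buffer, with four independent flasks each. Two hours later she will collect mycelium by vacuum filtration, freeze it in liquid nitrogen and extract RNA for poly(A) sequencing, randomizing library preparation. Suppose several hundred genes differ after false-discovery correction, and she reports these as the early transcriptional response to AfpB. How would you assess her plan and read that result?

The dose is the first thing to examine. An MIC from static microplates usually describes inhibition of a small conidial inoculum, whereas a two-day shaken culture contains far more biomass to bind a cationic protein. A quarter of the MIC could therefore have done very little. That would matter if the result were negative, but several hundred differences against buffer indicate that the exposure was sufficient to register. It simply cannot be assumed to represent a quarter of the inhibitory dose for this mycelium.

The opposite risk is that the genes reflect dying hyphae. Extensive killing seems unlikely with this dose, biomass and short exposure. Some membrane or cell wall stress may occur, but that would be part of the response she wants to describe. Shaken cultures can also form pellets whose interiors receive less protein and oxygen. Both groups grow identically until treatment, so this would mainly dilute or average the response rather than create a false one.

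Handling and nutrition offer weak alternative explanations. Buffer flasks undergo the same addition and filtration, and rapid freezing limits harvest artefacts. One microgram per millilitre of protein adds little nutrient to potato dextrose broth. Although the fungus carries its own afpB gene, any endogenous production is a background shared by both groups. Poly(A) selection suits fungal messenger RNA, and independent flasks with randomized library preparation support attributing the differences to treatment.

Two hours is long enough for secondary regulation, so the list probably mixes immediate signalling with downstream adaptation. However, calling it an early response does not claim that these genes are direct targets, unique to AfpB or required for killing.

She should go ahead as planned. The risk that her reading misleads appears low, and the genes can be reported with fairly high confidence as the early transcriptional response of shaken mycelium to AfpB at this dose.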